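"This protein does not regulate the channel" is the easy reading when purified Bcl-xL leaves calcium release unchanged. But if its membrane anchor was deleted during cloning, the reading may be false. Full-length Bcl-xL can inhibit the channel, possibly because the anchor gathers or orients it nearby.

A sugar effect can vanish in a similar fashion. Fucose helps one variant of alpha-1-antitrypsin form complexes with elastase, until the outermost sugars are digested away to tidy the mass spectrum. The fucose remains, but the tips that it probably steers are gone.

Both preparations lack an accessory that lets the remaining parts act.

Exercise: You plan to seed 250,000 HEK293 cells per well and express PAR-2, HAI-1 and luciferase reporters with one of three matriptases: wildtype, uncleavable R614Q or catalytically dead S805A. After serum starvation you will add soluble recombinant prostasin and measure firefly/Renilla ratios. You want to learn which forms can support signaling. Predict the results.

Solution: Look for a component that has been separated from its normal support, since such components tend to underperform. Prostasin is ordinarily attached to the membrane, so its anchor corresponds to Bcl-xL's anchor and, more loosely, to the sugar tips. Here, however, the shortened molecule is the stimulus, so it is the stimulus that needs repair. Otherwise a capable matriptase could be scored as dead.

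Analogy cannot say which form will suffer. It is a particular fact of this system that wildtype responds, while R614Q joins S805A at background. The R614Q result is a false negative, because coexpressing active, anchored prostasin brings it to about the wildtype level. Membrane proximity is the probable explanation.

Replace the added protein with 100 ng of full-length prostasin plasmid, alongside 100 ng each of matriptase, HAI-1 and PAR-2 plasmids. Cross every variant with empty vector, active prostasin and inactive S238A prostasin, then divide each ratio by the matching no-matriptase ratio.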